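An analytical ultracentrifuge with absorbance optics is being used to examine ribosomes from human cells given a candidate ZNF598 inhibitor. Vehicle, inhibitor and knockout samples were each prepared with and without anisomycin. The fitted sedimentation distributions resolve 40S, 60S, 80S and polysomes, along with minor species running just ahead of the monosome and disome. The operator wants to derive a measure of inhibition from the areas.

Counting the minor species, halfmers, as ZNF598 products would understate inhibition, because anisomycin generates them in knockouts too.

Write each pool's drug-induced change in fractional absorbance as Δ = B + aS, where B is ZNF598-independent and a is relative response. Vehicle sets a = 1 and knockout sets a = 0. Therefore, inhibition is 1 − a = (Δvehicle − Δinhibitor)/(Δvehicle − Δknockout).

For halfmers, S may be nearly zero, so division amplifies noise. ZNF598 drives polysomes down and both 60S and 80S up, so average those three estimates wherever S clearly exceeds noise. This composite remains unvalidated, so check their agreement.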